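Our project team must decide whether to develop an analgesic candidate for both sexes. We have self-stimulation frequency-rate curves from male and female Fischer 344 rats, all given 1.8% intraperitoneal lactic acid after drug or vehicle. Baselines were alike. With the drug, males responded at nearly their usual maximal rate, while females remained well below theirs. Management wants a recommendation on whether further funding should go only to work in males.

Let acid alone lower maximal rate by D, and let the drug prevent a fraction f. The remaining deficit is D(1 − f), so it approaches zero whenever D does, however weak the drug. At 1.8%, males may have almost nothing to reverse, since matching females takes roughly 5.4%.

Defer the decision. This ratio has limited support and laboratories differ, so check D in your vehicle sessions. Titrate each sex to a similar, partial D, sparing females 5.4%, whose effects can outlast two weeks. Verify return to original baselines, then estimate f = 1 − (deficit with drug)/D separately by sex, reporting each concentration.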